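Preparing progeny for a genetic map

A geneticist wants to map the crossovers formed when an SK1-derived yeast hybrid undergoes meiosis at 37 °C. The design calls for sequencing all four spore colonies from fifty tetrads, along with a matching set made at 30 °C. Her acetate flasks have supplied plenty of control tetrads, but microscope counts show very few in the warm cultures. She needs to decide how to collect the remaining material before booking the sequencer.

The map requires tetrads formed at 37 °C, so cooling the cultures or heating them only briefly would change the question. She should first change to solid medium. Near the upper temperature limit, shaken cultures can almost fail while plated cells sporulate well.

Spread overnight YPD cultures, resuspended in water, on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Incubate for ten days, remaking the controls on plates so that only temperature differs. Because some hybrids still fail, confirm four-spored yield and viability before booking sequencing.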